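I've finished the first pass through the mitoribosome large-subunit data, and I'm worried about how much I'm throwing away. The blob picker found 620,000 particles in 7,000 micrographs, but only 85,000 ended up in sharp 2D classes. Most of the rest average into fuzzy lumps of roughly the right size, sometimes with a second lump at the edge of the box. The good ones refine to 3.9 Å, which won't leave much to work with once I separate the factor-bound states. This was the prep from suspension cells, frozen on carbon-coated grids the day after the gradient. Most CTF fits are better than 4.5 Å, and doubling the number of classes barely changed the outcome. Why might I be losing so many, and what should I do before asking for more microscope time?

My best bet is that many rejects are real subunits, picked off-centre or crowded by neighbours, given those second lumps. Contaminants, damaged subunits and false picks on carbon come next. I'd reprocess before collecting more.

1. Overlay accepted and rejected picks on 20 to 30 micrographs. Picks between touching particles indicate centring problems, clumps indicate aggregation, and picks on bare carbon mean the threshold is too permissive.

2. Repick with templates from your map, or train Topaz on your good particles, covering all views. Start with a minimum separation of 150 to 180 Å, remove duplicates, and extract in a 450 Å box, binned to about 3 Å per pixel.

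3. Use a 320 Å circular mask in 2D, and discard only obvious junk, since fuzzy classes can hide rare views.

4. Run two or three rounds of heterogeneous refinement against your map and several junk volumes. Include 55S and cytosolic 60S references to catch other ribosomal particles.

5. Run multiclass ab initio on the rejects. A recognisable large subunit confirms recoverable particles.

Judge success by resolution and factor density, then classify around the factor site. If you still have about 85,000, that is probably the true yield, and the state occupancies will tell you how much more to collect. For new grids, dilute two- to threefold if crowded, and freeze on the day of the gradient.

If you see clumps, check whether the sucrose was all removed, since free cytosolic 60S subunits can aggregate and unfold without it, even on carbon. Mitoribosomes may differ, but try keeping about 12% during concentration and diluting to about 1.2% just before plunging. Screen for clumping and contrast before collecting.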